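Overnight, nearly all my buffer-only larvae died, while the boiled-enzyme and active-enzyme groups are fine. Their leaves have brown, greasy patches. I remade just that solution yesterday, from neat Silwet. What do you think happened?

You most likely put too much Silwet in the remade solution. Greasy brown patches are typical of surfactant flooding and damaging leaf tissue, and Silwet can kill larvae directly by wetting their spiracles. Using neat Silwet at a volume meant for a diluted stock would give a 10- or 100-fold overdose.

1. Check yesterday's calculation. Leaf wetting usually needs about 0.01 to 0.05%, and 0.02% is only 2 µl in 10 ml. Neat Silwet also clings to the outside of tips.
2. Check the pH and buffer dilution, since a wrong stock is the next most likely cause.
3. Treat spare leaves with the suspect solution, a fresh batch, and buffer without Silwet. Rapid dark soaking with only the suspect batch supports an overdose, and a few larvae on each overnight will confirm which is safe.
4. Remake it from a fresh 1% dilution, using 200 µl per 10 ml for 0.02%, or whatever matches your enzyme groups. If that still harms leaves, replace the buffer stock and container.

Repeat all three groups together, as this run has no valid buffer control. Next time, split one batch of buffer plus Silwet among all treatments, and let the leaves dry before adding larvae.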